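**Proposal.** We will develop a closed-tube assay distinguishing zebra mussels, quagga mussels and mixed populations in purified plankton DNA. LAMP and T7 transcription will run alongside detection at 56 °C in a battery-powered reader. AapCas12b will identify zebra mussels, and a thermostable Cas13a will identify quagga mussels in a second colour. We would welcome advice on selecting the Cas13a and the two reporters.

**Review.** The design relies on two enzymes dividing the work with no wall between them. It is tempting to choose whichever substrate each cuts fastest, but specificity depends equally on what the other enzyme refuses. A substrate acceptable to both will announce either target in the same colour.

Choosing DNA for one reporter and RNA for the other doesn't guarantee that refusal. Target-bound AapCas12b can degrade many RNA reporters, including the mixed-base one favoured by TccCas13a. Poly(U) is an observed exception. A lake holding only zebra mussels could consequently be listed as mixed, suggesting a quagga invasion that hasn't occurred. Since some groups report no such interference, the choice should rest on a pilot experiment.

Please test each activated enzyme against each candidate reporter at 56 °C in amplification buffer. For Cas12b, use about 100 nM enzyme and guide, abundant target and 1 µM reporter, with a no-target comparison. Also run the intended mixture with zebra target alone.

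If the RNA channel remains at baseline, TccCas13a is acceptable for quagga. If it lights, confine TccCas13a to an internal control, and specify AapCas12b with poly(T) DNA and HheCas13a with poly(U). HheCas13a's single-tube record is uneven, so budget for primer and guide screening, and make its adoption conditional on a usable one-pot signal.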